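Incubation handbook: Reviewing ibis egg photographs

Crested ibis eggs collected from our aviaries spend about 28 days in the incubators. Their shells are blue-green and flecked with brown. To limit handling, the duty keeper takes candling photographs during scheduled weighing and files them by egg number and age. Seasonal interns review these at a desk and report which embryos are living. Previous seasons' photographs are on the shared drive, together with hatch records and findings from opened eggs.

A quick review based on visible veins is liable to list healthy embryos as dead. Flecked shells can obscure vessels and blood rings, and ibis vessels only become visible around Days 13–16 before receding from Day 21. Base your report chiefly on the air-cell boundary.

1. Obtain views of both ends and reference pictures of known eggs at the same age, because normal appearance changes during incubation.

2. Locate the bright air space in the blunt-end view. Enter ALIVE when its boundary is sharp and smooth, and NOT ALIVE when it is blurred or only a vague cavity shows. Decomposition destroys this edge, which makes it your most useful sign. Enter UNREADABLE for poor images, and never infer death from absent vessels.

3. Consult the pointed-end view when unsure. A distinct shadow edge favours life, as does uniform darkness, though less strongly. Disregard size alone, since decomposed yolk also throws a large shadow.

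4. Check the age. The boundary sharpens during Days 7–12, so early blur settles nothing. Confirm that timing against our hatched eggs. Infertile eggs also lack a sharp boundary, so look back to Days 4–6 for the growing, clearly edged shadow that indicates fertility.

5. Before your scores count, complete a blind test on archive images outside the reference set. Your supervisor will calculate the fractions of living and dead embryos you identify correctly, and kappa between interns. Overall accuracy flatters scorers when most eggs are alive. The supervisor will also compare features by logistic regression against true status, allowing for scorer and repeated photographs, because the supporting evidence is narrow and the boundary is unproven as a sole criterion.

6. Refer every proposed discard to an experienced keeper, since interns will disagree and make errors. The keeper recandles for arrested growth, a shifting shadow, and fluid entering the air-cell area on gentle tilting.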